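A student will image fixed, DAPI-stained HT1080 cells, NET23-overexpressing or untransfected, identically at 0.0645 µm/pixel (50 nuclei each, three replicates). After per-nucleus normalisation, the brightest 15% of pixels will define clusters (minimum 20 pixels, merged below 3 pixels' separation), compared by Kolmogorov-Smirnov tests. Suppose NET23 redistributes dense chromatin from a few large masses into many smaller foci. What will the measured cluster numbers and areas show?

The NET23-overexpressing nuclei will show more clusters per nucleus and a smaller area per cluster than the untransfected nuclei. The distribution of counts will shift upwards, and the distribution of areas will shift downwards.

This follows from the threshold. Selecting the brightest 15% of pixels assigns the same fraction of every nucleus to dense chromatin, regardless of overall staining intensity, so the analysis reports how that fraction is arranged. In control cells, the selected pixels will lie in a few large patches. With NET23, they will be shared among many separate foci. For nuclei of similar size, the summed cluster area will stay about the same, and mean area will fall roughly in inverse proportion to cluster number.

The size and merging rules could hide this change if the new foci were small enough to be discarded or close enough to be joined. However, each pixel covers about 0.0042 µm², so the 20-pixel minimum is about 0.083 µm², equivalent to a circle 0.33 µm across. The merging distance is about 0.19 µm. Both are near the resolution limit of a conventional fluorescence microscope, so clearly resolved foci will generally be retained and counted separately. As a rough illustration, a 150 µm² nucleus contains about 36,000 pixels, of which 5,400 will be selected. Five masses would average about 1,100 pixels each, while fifty foci would average about 110, still comfortably above the cutoff.

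With 50 nuclei per condition in each of three replicates, a pronounced redistribution should give clearly separated cumulative distributions of cluster number and mean cluster area per nucleus, which the Kolmogorov-Smirnov tests should detect. Plotting each replicate will show the direction of the change, with NET23 giving more numerous, smaller clusters.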